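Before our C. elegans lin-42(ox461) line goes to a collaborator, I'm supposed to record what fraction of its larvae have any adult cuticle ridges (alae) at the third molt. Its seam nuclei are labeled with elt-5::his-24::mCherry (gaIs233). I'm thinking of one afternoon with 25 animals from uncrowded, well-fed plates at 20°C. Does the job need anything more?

Some reporters would spoil this measurement. In ox461 nulls, scm::gfp (wIs51) leaves hardly any larvae with early alae, and mlt-10::gfp (mgIs49) leaves roughly one in four. Ours is gaIs233, though, and with that marker essentially all animals of this very allele still make them. I'm only recording presence or absence, so no comparison strain is needed.

I'll choose the 25 by vulval invagination, look for ridges with differential interference contrast, and send the fraction as it stands.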